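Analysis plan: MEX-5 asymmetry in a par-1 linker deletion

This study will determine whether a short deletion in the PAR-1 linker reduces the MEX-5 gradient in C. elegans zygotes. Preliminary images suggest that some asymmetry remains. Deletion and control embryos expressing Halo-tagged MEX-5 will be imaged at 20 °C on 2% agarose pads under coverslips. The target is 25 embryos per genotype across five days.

**Eligibility.** Stage at coverslip contact determines inclusion. Zygotes must have reached maternal pronuclear migration without passing nuclear envelope breakdown. Staging will immediately follow mounting, in transmitted light, with the delay logged. Younger and indeterminate embryos of either genotype will be excluded before fluorescence viewing, even if both pronuclei are visible or they subsequently develop normally.

**Rationale.** Eligible embryos have polarized in utero. Earlier compression can make weak mutants variable while largely sparing controls, so a shared mounting protocol is insufficient. This is precautionary, as the evidence concerns one other par-1 allele.

**Outcome.** Midplane profiles at envelope breakdown will be averaged across a wide longitudinal stripe and scaled to embryo length. The endpoint is (A − B)/(P − B), using fixed anterior (A) and posterior (P) windows and identically dye-treated untagged embryos (B). Pronuclear meeting will be reported separately. Embryos treated with par-1 RNAi will define the no-gradient baseline.

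**Sensitivity check.** Ratios will be plotted by mounting stage. Displacement or excess variance among the earliest eligible mutants will trigger a later cutoff for both genotypes, confirmed in newly collected embryos.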